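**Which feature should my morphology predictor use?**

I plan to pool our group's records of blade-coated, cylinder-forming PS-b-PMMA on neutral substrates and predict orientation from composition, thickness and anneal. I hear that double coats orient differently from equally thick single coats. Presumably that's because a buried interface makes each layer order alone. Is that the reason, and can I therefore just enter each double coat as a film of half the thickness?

Halving the thickness would build an unproven mechanism into your predictions, while ignoring coats would merge different structures. At 160 nm, PMMA cylinders are random with one coat and vertical with two. Polystyrene cylinders are vertical with one and horizontal with two. This persists after 20 minutes at 250 °C.

The reason is less secure. Your interface idea is plausible, but changes in solvent exposure and drying might equally be responsible. Keep the true total thickness, add coat count, and let its effect depend on which block is the minority.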